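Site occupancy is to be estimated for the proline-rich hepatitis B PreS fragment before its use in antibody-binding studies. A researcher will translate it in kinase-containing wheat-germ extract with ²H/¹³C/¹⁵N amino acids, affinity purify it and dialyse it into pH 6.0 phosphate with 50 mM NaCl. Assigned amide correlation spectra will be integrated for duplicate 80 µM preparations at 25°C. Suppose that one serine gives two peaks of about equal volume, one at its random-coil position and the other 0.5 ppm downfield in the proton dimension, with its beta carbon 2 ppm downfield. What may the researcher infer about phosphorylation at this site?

Phosphorylation of a serine in a disordered chain typically moves its amide proton downfield by several tenths of a ppm and its beta carbon downfield by about 2 ppm. Modified and unmodified molecules give separate peaks, so partial modification by wheat-germ kinases fits both observations.

In a proline-rich sequence, slow cis-trans isomerisation could also split the signal. To explain this result, however, the cis form would have to reach about 50%, against a usual level of roughly 5 to 20%, and reproduce both characteristic shifts. A neighbouring cis proline generally moves the serine beta carbon considerably less than 2 ppm, making that combination unlikely.

Peak volumes could also misrepresent populations if the two forms differ in solvent exchange or relaxation. At pH 6.0 and 25°C, exchange losses should be modest, and both forms belong to the same flexible chain. With an adequate recycle delay for the deuterated protein, their responses should be similar. Even a 20% difference in response would move the inferred occupancy by only about five percentage points.

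The researcher may therefore infer that this serine is phosphorylated in about half of the molecules, with the downfield peak representing phosphoserine. Occupancy is the downfield volume divided by the sum of both volumes, giving about 50%, or roughly 40 to 60% allowing for measurement bias. The antibody-binding studies should treat these preparations as an approximately equal mixture at this site, with the proportion reflecting the wheat-germ reaction and not necessarily that in infected liver cells.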